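Dear colleague,

Reopen a young minipig's skull months after labelling its brain, and the outermost labelled spots may be hidden under bone. The skull has remodelled and the brain has tilted, so the hole shows different tissue. An apparent loss of label is really a change of view, as can happen with any window that isn't tied to its subject.

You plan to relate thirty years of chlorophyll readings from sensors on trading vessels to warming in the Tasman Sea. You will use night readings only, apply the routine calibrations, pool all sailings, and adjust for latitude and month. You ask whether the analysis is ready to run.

Your window also lacks an anchor. Whenever coverage slips, newly visible places pull the trend toward their own values. The sailings are your skull opening, and the sea is the tissue underneath. Lanes moving into warmer water would exaggerate the warming sampled, and colder lanes would conceal it. Either way, you could blame climate for geography.

I only suspect this in your region. But at open North Atlantic plankton recorder locations, bias can equal or exceed the whole warming signal despite your two adjustments, probably because routes shift. So first fit month, centred latitude and year to one gridded temperature product, for your sampled cells and months and for the whole sea. Compare the slopes and intervals. If they disagree, report chlorophyll trends for the sampled waters without attributing them to regional warming.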